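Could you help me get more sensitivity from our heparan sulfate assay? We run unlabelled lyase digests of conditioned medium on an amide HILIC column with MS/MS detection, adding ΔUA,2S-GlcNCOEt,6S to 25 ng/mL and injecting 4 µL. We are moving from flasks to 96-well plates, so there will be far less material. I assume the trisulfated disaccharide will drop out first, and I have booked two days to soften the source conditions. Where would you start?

I would spend the first morning on ΔUA,2S-GlcNAc,6S. Your internal standard is only one methylene group heavier, and you inject about 0.17 pmol of it however small the culture. Its background can leave that analyte needing around ten times as much material as the rest. The evidence is thin and lots may differ, so measure yours.

Before anything concentrated, run solvent, then replicates of internal standard alone at 5, 25 and 50 ng/mL. Extract every disaccharide's transitions. Whatever increases across those vials is coming from the spike.

Compare any such peak with authentic analyte. Matching retention and fragment ratios suggest an impurity, which source tuning cannot remove, so reduce the spike or replace the lot. If it follows the internal standard's retention instead, adjust the isolation window, fragments or gradient.

Settle on the lowest spike that integrates precisely, and use it throughout. For each quantification limit, multiply the standard deviation of the spiked blanks' analyte-to-standard area ratios by ten and divide by the calibration slope. Check this with low standards. If the blanks show nothing, move on to sulfate loss, adducts, adsorption and suppression.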